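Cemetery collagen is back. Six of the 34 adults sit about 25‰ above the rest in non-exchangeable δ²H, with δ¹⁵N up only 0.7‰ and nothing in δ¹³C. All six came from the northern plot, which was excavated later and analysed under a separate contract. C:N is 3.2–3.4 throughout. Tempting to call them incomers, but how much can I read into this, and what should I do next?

I wouldn't call them incomers yet. The split coincides with the separate contract, so my bet is an analytical offset. Differences in exchange correction, drying, reference values or reactor packing could together produce 25‰ without affecting C:N.

Ask both contractors for those details and their raw data, then recalculate on the same basis. Collagen equilibrated online under vacuum may exchange only about 6% of its hydrogen, so assuming the traditional 20% can overcorrect. Labs differ on this, so ask for each contractor's measured fraction. Check any other samples from the later contract too, since similarly high fauna would point to the method.

The deciding test is to rerun the six alongside six to ten of the others, randomised in one session with identical equilibration and a collagen control. If the gap persists, re-extract a few from each group together to exclude preparation differences.

If it survives both, different origins become plausible, as δ¹⁵N argues against a trophic explanation. Follow up with enamel strontium and oxygen.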